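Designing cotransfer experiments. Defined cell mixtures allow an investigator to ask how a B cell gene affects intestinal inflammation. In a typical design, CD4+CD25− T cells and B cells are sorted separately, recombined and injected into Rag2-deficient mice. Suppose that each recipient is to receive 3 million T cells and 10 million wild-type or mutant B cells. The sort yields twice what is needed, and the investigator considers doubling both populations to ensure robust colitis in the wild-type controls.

Doubling preserves the ratio, yet it may leave those controls healthy. A CD25-negative gate admits some Foxp3+ cells, and about 1% of the CD4 population is enough to matter. Combined with B cells and roughly 6 million conventional CD4 cells, they allow regulation to be rebuilt, partly through conversion of conventional cells. The same process explains why 40 million CD25-depleted splenocytes can be harmless when 20 million are lethal.

The mixture should therefore be specified in absolute numbers. One stains for CD4, CD25, Foxp3 and a B cell marker, multiplies each fraction by the viable total, and holds CD4+CD25− cells near 3 million. If the design demands both B cells and more T cells, residual Foxp3+ cells can be excluded with a reporter, at the risk of deaths before four weeks.

These boundaries are provisional, so a new mixture needs a pilot beside the established one. Blood Foxp3 frequencies on days 14 and 28 indicate the likely outcome, but histology near day 28 decides it, because mice that gain weight can still have inflamed colons.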